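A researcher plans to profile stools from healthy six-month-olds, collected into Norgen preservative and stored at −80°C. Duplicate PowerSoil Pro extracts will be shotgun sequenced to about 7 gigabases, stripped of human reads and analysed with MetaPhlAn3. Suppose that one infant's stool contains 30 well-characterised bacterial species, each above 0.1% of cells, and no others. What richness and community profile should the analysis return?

The analysis should return about 30 species, with relative abundances close to their true shares of cells and good agreement between the duplicate extracts.

The main thing to check is whether the rarest species receive enough sequence. At 0.1% of 7 gigabases, a species contributes roughly 7 megabases, or about twofold coverage of a typical bacterial genome. MetaPhlAn3 uses only clade-specific marker genes, but that still gives roughly hundreds to thousands of marker reads, which is ample for detection. Human DNA is usually a small fraction of healthy infant stool, so removing it costs little depth. Well-characterised species should be represented in the database, and normalising to marker length means that the estimates approximate cell proportions without favouring large genomes.

The preservative and freezing limit changes after collection, while bead beating opens tough Gram-positive cells such as bifidobacteria. Modest differences in extraction efficiency may shift individual percentages, and a close relative may occasionally appear as a trace call, but the profile should faithfully recover this infant's community.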